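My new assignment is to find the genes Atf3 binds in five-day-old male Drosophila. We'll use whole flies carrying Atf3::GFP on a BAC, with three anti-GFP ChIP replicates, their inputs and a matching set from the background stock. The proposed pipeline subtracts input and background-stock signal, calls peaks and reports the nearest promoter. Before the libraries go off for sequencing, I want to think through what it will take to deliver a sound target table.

I should expect a heap of calls in the region the BAC was cloned from. In this system it takes around a quarter of the total, and subtracting input and the background stock leaves it standing. Left alone, the pipeline would present Atf3's neighbors as targets on poor evidence. So those calls go into a holding file before promoter assignment.

First I need the clone's end coordinates, since masking just the Atf3 gene would miss the rest of the insert. I'll record the number of calls inside beside N × L/G, which is total calls times clone length over mappable genome size. I'll add counts for flanking windows of the same length to show how much ordinary clustering there is nearby. Calls elsewhere with no sequence in common with the construct can proceed normally.

Next comes deciding what to bring back. I'll learn the Atf3 motif using only outside peaks, so the doubtful ones can't vouch for themselves. Then I'll scan the held peaks along with random windows of the same size from within the interval. Matching peaks can return, but if random windows match often, I'll need more than the motif.

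Some matches may be unbound in these males, and some discarded peaks may be real. Any site our conclusions lean on therefore gets ChIP-qPCR in males without the transgene, using an antibody to Atf3 or an endogenous tag. Repeating it in the BAC stock could simply repeat the bias.

Extra copies are the likely cause, since scaling ChIP and input by c scales their difference by c too. I'll try a second round of calling that compares ChIP/input ratios between genotypes, and see whether the heap vanishes while known sites remain. That wouldn't correct more efficient pull-down.

The table I hand over will contain the outside peaks and the individually supported ones, with a list of every interval call and its fate.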